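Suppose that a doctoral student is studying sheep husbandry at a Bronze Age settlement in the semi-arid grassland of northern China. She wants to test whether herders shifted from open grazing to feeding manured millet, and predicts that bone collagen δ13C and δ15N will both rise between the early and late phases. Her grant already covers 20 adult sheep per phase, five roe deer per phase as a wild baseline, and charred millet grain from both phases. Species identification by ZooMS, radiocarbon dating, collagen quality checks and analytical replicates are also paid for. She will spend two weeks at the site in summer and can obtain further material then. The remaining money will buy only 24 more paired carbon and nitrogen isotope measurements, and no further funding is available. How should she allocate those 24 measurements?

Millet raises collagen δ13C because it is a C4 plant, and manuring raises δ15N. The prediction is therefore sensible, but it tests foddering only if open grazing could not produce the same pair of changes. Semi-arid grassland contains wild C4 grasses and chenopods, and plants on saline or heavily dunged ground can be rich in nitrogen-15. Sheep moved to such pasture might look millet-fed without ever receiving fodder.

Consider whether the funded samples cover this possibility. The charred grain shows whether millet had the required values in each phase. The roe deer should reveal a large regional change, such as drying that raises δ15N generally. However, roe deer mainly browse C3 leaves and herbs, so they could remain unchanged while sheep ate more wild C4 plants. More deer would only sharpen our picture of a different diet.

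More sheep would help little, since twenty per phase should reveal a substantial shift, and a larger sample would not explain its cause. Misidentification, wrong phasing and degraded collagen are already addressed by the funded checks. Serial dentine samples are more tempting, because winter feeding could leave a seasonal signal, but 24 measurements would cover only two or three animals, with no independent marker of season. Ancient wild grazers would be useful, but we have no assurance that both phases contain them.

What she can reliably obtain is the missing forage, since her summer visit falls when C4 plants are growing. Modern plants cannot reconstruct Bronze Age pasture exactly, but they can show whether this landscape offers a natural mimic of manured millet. Which comparison would show that? Sheep eating more wild C4 plants would be giving up C3 plants, so the change in their δ15N depends on the gap between those two. Wild C4 forage could lie well below the millet and still raise both isotopes, provided it lies above its C3 neighbours. Reports of such a gap are mixed, and its direction can vary, so she needs to measure it here.

I would put all 24 measurements into that comparison, with three C4 and three C3 samples growing together at each of four sites. She should choose the grasses and forbs that sheep eat, on ground free of fertilizer and accumulated dung. She can then multiply the mean gap within sites by the increase in C4 intake inferred from collagen carbon. For example, a gap of 2‰ and a rise of 50 percentage points would add about 1‰ without manure. If that accounts for the change in the sheep, grazing remains sufficient. A clear excess, together with enriched charred grain, would support foddering.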